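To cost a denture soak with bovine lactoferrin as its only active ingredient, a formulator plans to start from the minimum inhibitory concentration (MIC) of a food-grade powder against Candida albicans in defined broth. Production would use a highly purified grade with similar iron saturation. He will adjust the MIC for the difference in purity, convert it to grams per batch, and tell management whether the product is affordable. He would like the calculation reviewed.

The estimate could understate the protein needed about eightfold. Highly purified lactoferrin can be that much weaker against Candida than dairy powder, even after identical iron removal, and nobody knows why. Few products have been compared, so his grade may be fine, and multiplying by eight would be another guess.

He should obtain the intended production lot and measure its MIC alongside the powder, in replicate, with the same strain and broth. If both give MICs that agree within replicate scatter, he can record the lot and do his sums.

If they clearly disagree, he should make untreated, iron-depleted and iron-loaded portions of each, remeasure protein, determine iron by ICP-MS, and assay everything together. If depletion brings the weaker grade level, that implicates iron. A gap remaining at similarly low saturation indicates some other difference between the products.

The costing should wait for the measured MIC of the lot he would buy, with the source comparison repeated in the soak itself, since broth results may not carry over.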